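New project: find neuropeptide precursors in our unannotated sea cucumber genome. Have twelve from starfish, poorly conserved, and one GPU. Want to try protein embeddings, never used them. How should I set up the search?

Use embeddings to rank predicted secreted proteins, then judge candidates by their cleavage sites and peptide motifs. Getting good protein sequences matters most, since precursors often span introns.

1. Soft-mask repeats and predict genes with BRAKER, using any RNA-seq available, ideally including nerve tissue. Add ORFs from assembled transcripts, as gene predictors miss short precursors.
2. Keep proteins of about 50 to 600 residues with a SignalP signal peptide and no further transmembrane helix.
3. Expand your queries with published precursors from Apostichopus japonicus, Holothuria and sea urchins. Run phmmer and tblastn first, since those closer sequences should find many directly.
4. Embed queries and candidates with ESM-2 650M, using the fair-esm extraction script to get last-layer means. A few thousand proteins should take under an hour.
5. Subtract the mean candidate vector from everything and take the top 50 by cosine similarity for each query separately. Also try Manhattan distance on the unnormalized vectors, since cosine can bury short, divergent relatives. The better metric may vary by model and family, so check that the precursors found in step 3 rank well among all your candidates, and keep whichever puts them higher.
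6. Favour hits with KR or RR cleavage sites, a preceding glycine for amidation, and repeated peptides or conserved cysteines. Conservation in another sea cucumber is strong support.

If rankings are poor, compare windows around the predicted peptides, because variable spacers can dominate the average. For entirely new families, scanning the secreted set for repeated cleavage motifs works better than similarity to your twelve.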